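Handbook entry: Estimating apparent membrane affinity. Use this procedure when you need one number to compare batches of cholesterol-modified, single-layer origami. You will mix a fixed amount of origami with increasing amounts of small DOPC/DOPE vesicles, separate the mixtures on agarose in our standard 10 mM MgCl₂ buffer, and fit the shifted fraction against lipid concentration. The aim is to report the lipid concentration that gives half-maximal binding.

1. Run anchor-free origami in standard buffer, alone and with your highest lipid concentration. Mg²⁺ can cause nonspecific adsorption, which the fit would count as anchoring. Support for this is qualitative and inconsistent across labs, so test it here.
2. If that control shifts, remove Mg²⁺ from samples, vesicles, gel and running buffer to prevent adsorption. Put origami and vesicles in 500 mM NaCl.
3. After switching, verify folding and repeat the control, because damage or residual sticking would distort the estimate.
4. Fit only titrations from conditions where intact, anchor-free origami stays unshifted.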